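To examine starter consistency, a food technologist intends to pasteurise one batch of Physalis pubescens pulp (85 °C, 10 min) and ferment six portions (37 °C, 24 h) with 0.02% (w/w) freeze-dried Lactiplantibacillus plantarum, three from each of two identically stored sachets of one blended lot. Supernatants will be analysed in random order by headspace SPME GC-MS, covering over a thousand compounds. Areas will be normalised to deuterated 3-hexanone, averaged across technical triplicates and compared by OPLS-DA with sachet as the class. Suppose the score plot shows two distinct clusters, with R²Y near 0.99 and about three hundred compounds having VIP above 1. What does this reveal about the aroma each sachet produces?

It helps to ask what makes a discriminant score plot informative. Separation means something when there are enough independent samples that arbitrary groups would be hard to separate, or when the model predicts samples it has not seen. You have six fermentations and over a thousand compounds, and technical triplicates add no independent samples. Six centred profiles span at most five dimensions, enough to fit any division into two groups. OPLS-DA is given the labels, finds a direction matching them and sets other variation aside as orthogonal. Distinct clusters and an R²Y near 0.99 are therefore expected even from noise.

The VIP count offers no independent support. VIP scores are scaled so that their mean square is one, so roughly a third of the compounds can exceed one whether or not the classes differ. Three hundred is unremarkable.

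Could the sachets nevertheless differ? A failed seal could reduce viability and delay fermentation in this acidic pulp. However, they come from one blended lot, were stored identically and went into the same pulp. Any difference is probably small beside variation from weighing the inoculum, fermentation and SPME sampling.

These results therefore reveal essentially nothing about a sachet effect, and the likeliest situation is that both produce much the same aroma. Refit all ten distinct three-versus-three splits, and I would expect the nine false ones to look about as convincing as the true one. Even if the true split ranks first, the permutation p-value cannot fall below 0.1, and Q² will be unstable at this size. Look instead at unsupervised PCA, pH, viable counts and the sizes of differences in key odorants. To establish consistency, test more sachets in fresh fermentations against preset acceptable limits, with a sensory triangle test to see whether any difference can be smelled.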